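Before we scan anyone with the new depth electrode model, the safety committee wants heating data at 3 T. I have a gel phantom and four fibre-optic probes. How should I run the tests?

Base the tests on ASTM F2182 and ISO/TS 10974, agreeing the limit beforehand, commonly a 1 °C rise.

1. Equilibrate the gel (about 0.47 S/m) overnight, and reproduce the clinical electrode and cable layout.
2. Put probes against the tip, another contact and the entry point, with one as a distant reference. Recheck placement, since millimetre gaps underestimate heating.
3. Using the intended transmit coil, record two minutes of baseline, 15 at high SAR, then cooling. Repeat without electrodes.
4. Vary cable length, routing, termination and electrode position, since resonance can dominate heating. Repeat the worst case three times.
5. Run every planned sequence, logging B1+rms and SAR.

If heating exceeds the limit, lower B1+rms or change the cabling and retest. Photograph the passing setup, because your results apply only to tested configurations.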